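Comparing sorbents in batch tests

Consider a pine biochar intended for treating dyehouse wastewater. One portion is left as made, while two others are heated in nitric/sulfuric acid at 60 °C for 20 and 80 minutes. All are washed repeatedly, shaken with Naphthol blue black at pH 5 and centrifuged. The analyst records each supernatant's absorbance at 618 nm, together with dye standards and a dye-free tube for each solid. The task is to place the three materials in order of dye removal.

Ranking must wait until the residual dye is shown to have kept its spectrum. Severe oxidation can leave biochar that continues to leach after washing. The leached matter is thought to bind dye, shifting the band upward by roughly 35 nm and lowering the original reading without removing anything. A dye-free tube accounts only for the leachate's color. The 80-minute portion is most suspect, although safe treatment limits are poorly established and all three need checking.

Prepare each leachate in buffer at the working dose and contact time, centrifuge, and note any brown tint. Record complete spectra of leachate, test supernatant and dye-only control. The test spectrum minus the leachate spectrum should match the control in peak position and shape within replicate scatter.

For materials that pass, calculate 100 × (C0 − Cf)/C0 from the control concentration C0 and residual concentration Cf. For those that fail, describe the leaching and shift, give no percentage, and omit them from the ranking. Moving to the new maximum is unsound because bound and free dye may absorb unequally. Use an independently validated method, or remake the sorbent under milder conditions and retest.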